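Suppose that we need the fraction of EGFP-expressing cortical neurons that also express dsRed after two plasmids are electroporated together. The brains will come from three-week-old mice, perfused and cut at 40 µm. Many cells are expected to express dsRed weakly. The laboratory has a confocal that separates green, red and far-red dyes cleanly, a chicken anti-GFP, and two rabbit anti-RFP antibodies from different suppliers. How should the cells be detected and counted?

Spectral bleed-through is the familiar hazard, but this microscope separates the dyes. Weak expression, though, favours antibody detection, and then each cell's classification depends on two binding reagents telling two targets apart. A reagent that accepts both converts single positives into double positives, and no optics can undo that, since the dye really is there.

In these sections the vulnerable cells are those with EGFP alone. If the anti-RFP binds them, co-delivery will be overestimated. The proteins are only distantly related, but that does not guarantee that an antibody distinguishes them.

Some rabbit anti-RFP antibodies in fact recognize EGFP, leaving dsRed-only cells red-only while making EGFP-only cells look double-positive. The evidence is limited to one antibody in culture, so either of ours may be fine. Until we know, even complete overlap would not demonstrate co-expression.

We therefore choose the antibody on single-reporter tissue. Prepare EGFP-only and dsRed-only brains, and fix, stain and image them like the experiment, testing each anti-RFP with all the other antibodies present. Use a far-red secondary for it, so that native dsRed can be seen separately in the same cells. Examine EGFP-only neurons across their whole brightness range, and reject an antibody that gives them a signal which disappears on its omission. Keep one that leaves them negative while detecting dsRed-only neurons, set thresholds from those controls, and then count.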